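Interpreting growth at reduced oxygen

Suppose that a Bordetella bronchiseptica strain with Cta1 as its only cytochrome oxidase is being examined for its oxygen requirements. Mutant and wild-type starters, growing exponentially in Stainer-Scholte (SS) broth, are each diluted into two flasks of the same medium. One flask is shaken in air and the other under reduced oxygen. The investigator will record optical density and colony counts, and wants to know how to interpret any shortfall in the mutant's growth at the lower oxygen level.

A reproducible shortfall here can be read in the ordinary way, as a growth disadvantage under reduced oxygen. The previous medium becomes a competing explanation when Cta1-only colonies are moved straight from Bordet-Gengou blood agar into SS broth. They then fail to grow even in air, and need an intervening passage on SS agar. In this design, however, the starters are already multiplying in SS broth. Dilution introduces neither a new medium nor a move from solid to liquid, so another plate would add nothing.

Proceed with at least three independent starters per strain. Bring each pair of flasks to an OD600 of 0.1, and keep volume, shaking and temperature identical. For each flask, calculate the growth rate as ln(OD2/OD1) divided by the time between two readings in exponential phase. Confirm the trend with viable counts.

Then divide each starter's low-oxygen rate by its rate in air. Wild type may also slow down, so compare these ratios between strains. A consistently smaller ratio in the mutant indicates greater sensitivity to oxygen limitation.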